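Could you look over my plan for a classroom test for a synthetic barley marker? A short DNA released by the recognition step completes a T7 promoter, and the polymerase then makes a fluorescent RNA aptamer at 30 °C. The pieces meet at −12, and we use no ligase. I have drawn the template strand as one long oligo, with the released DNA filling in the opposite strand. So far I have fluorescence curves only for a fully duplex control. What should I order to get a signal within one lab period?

The usual choice is to keep the template strand whole because the polymerase reads it, but that puts the nick in the slower position. At −12 and 30 °C, a non-template nick roughly doubles the response time, whereas a template nick behaves much like an intact promoter. I would redraw the switch before ordering.

1. Order one continuous non-template oligo containing an upstream docking arm, the whole promoter and the aptamer region.
2. Order a template oligo covering the aptamer region and the promoter through −12, where its 3′ end lies.
3. Redesign the released DNA to supply the remaining template-strand promoter bases and pair stably with the arm. Provide at least one copy per gene.
4. Run this beside your original layout, the duplex control and activator-free wells, all with the same aptamer and enzyme batch. Try DNA up to about 100 nM and polymerase at 1–4 U/µL.

Compare onset delays and early slopes, because saturated overnight signals can look identical. The twofold estimate rests on few constructs, so set the class schedule from your own curves.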